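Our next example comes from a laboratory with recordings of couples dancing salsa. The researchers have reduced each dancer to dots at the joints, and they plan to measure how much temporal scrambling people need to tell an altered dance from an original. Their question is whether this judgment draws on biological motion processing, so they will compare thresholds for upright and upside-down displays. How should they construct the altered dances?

Desynchronize the three joints within each limb, and use the same three offsets in every limb. Upright viewers then need only about half the scrambling that they need upside down. Shifting limbs as units may seem a better test of whole-body perception, but it yields roughly equal thresholds, perhaps because both alternatives go on looking like people. You could miss processing that is really there.

Here is the construction. Give each dancer, intact or altered, three random limbs and no head. Pick target and foil segments independently, each lasting S, about 1.5 seconds. At strength k, draw three offsets from −kS/2 to +kS/2. One arm might receive the first at the shoulder, the second at the elbow and the third at the wrist. Reshuffle for each remaining limb, and add each offset to that joint's playback time.

Run one staircase per orientation, flipping both alternatives, and divide each person's inverted 75 percent threshold by the upright one. These expectations rest on limited evidence from fighting displays with brief dot lifetimes, so try both schemes on the dances first.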